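Posture analysis is meant to reveal how a crawling worm's movement changes with neural activity. Summing all its bends can defeat that purpose, because stronger undulation tends to accompany weaker turning. Analysts therefore measure each motion separately. In general, an aggregate understates a change that its components do not share.

**Worked case**

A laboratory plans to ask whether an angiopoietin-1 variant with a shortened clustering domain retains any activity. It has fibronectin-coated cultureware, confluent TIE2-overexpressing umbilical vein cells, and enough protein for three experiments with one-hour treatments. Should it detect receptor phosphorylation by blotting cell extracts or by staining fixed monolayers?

An extract is an aggregate of receptor at junctions and receptor elsewhere. A poorly clustered ligand may activate just a little of the former. Whereas the worm's second component opposes the first, here it probably only dilutes it, but the error still runs toward zero. The deleted segment could be wrongly judged essential for signalling.

Staining is the better choice, provided that junctions are measured on their own. Titrate from a few hundred ng/mL, with vehicle and intact angiopoietin-1 as controls, and detect both phospho-Tyr992 and total TIE2. Delineate several hundred contacts per condition without consulting the phospho signal. After removing background, express phosphorylated receptor relative to total within each contact. A ratio consistently above vehicle across the three experiments shows that the variant retains activity.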